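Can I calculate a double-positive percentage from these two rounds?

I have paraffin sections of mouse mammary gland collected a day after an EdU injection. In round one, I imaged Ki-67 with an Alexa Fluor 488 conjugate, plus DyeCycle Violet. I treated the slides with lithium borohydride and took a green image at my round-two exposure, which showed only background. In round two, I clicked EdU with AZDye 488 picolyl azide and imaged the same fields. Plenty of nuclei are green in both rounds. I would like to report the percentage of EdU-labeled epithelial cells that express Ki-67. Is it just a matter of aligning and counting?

Yes, ordinary aligning and counting will do.

Sharing the green channel causes trouble when the click comes first. In mouse paraffin sections, AZDye 488 attached to EdU withstands repeated borohydride treatment, so an antibody imaged in green afterward seems to stain practically every labeled nucleus.

You photographed Ki-67 before there was any dye on the EdU, so EdU cannot have contributed to that picture. Your antibody's dye does bleach well, and the image between rounds shows that it was gone before you recorded EdU. Nor does earlier borohydride exposure noticeably weaken the click reaction. You can therefore take each green image at face value and proceed as follows.

1. Register the two rounds using DyeCycle Violet, which lasts through the bleach. Inspect a few overlays to see that individual nuclei line up.
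2. Segment nuclei on the DNA image and keep those in the epithelium. Drop any areas that folded or lifted between rounds.
3. Measure the mean green intensity in each nucleus in both rounds, subtracting each image's own background. The first value is Ki-67 and the second is EdU.
4. Choose a threshold for each stain from your usual negative controls, and apply it consistently to slides acquired with the same settings.
5. Calculate 100 × (nuclei positive for both) / (all EdU-positive nuclei).
6. Pool the fields within each mouse and treat the mice as your replicates. State the one-day interval in the legend, since the percentage depends on timing as well as staining sensitivity.

It is also worth giving the staining order in your methods, so that readers can see why the two signals are independent. The nuclei that pass both thresholds can be counted as real double positives, and you have no reason to repeat the experiment in another color.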